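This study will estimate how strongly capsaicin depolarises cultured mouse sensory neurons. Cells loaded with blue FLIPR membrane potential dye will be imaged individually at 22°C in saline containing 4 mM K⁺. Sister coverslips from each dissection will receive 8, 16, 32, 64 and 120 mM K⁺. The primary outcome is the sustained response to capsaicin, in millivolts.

Each dissection will have its own Nernst calibration. Potassium will replace sodium, with dye and quencher held constant, and plateaus will be read after about 30 seconds. After background subtraction, we will regress ln(F/F0) on ln(K/4), where F0 is resting fluorescence. Because cells depart from Nernst behaviour near resting K⁺, we will allow an intercept and fit only concentrations above 10 mM. The slope equals −z, where z is the dye's apparent charge.

Acceptance will depend on how z compares with −0.7, since a straight line does not establish that K⁺ dominates the potential.

- For magnitudes around 0.6–0.7, we will report ΔV = (25.4 mV/|z|) × ln(F/F0).
- Magnitudes of 1 or more will be investigated for underestimated voltage changes.
- Magnitudes well below 0.6 will require perforated-patch verification before use. Such neurons may depolarise less than predicted, exaggerating our outcome twofold or more.

We will avoid Goldman-Hodgkin-Katz calculations with literature permeabilities, because overstated Na⁺ and Cl⁻ terms shrink every estimate. Agreement with voltage clamp within about 10% is possible, but direct evidence in neurons is lacking.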